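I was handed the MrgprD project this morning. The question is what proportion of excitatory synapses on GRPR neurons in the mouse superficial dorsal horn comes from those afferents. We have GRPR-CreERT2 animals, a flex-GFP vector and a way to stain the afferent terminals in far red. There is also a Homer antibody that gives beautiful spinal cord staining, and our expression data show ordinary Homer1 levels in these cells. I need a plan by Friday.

Most people would reach for that antibody and count puncta inside the fill. On GRPR cells, though, I would overlook many synapses, because their Homer signal is very weak even where surrounding puncta shine. Nobody knows why, and ordinary mRNA levels do not protect me. I cannot even predict the direction of my error without knowing who supplies the overlooked contacts.

So I will order AAV9-hSyn-flex-PSD95-tagRFP and mix it with the fill. Tamoxifen follows on day four or five, and perfusion near day 18. I will keep far red switched off while choosing tagged puncta in dendrites that are both green and red. A fixed rule will pick one per 3 µm square, giving at least 100 per region, in several regions and sections from each mouse. My estimate is the number touching MrgprD terminals over the number chosen. If I sample only their termination band, I must say so.

Since the tag could perturb synapses, I also need GFP-only spine counts and confirmation that its puncta have glutamatergic partners.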